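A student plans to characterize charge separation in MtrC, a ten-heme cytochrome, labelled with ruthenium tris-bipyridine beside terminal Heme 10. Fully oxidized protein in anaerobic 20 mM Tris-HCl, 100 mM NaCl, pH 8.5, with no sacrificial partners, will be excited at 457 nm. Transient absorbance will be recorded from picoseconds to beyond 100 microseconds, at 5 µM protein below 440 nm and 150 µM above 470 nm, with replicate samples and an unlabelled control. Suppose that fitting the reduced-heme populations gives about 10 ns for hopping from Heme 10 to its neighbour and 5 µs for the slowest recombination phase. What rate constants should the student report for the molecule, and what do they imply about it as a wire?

Taking reciprocals gives me 10⁸ s⁻¹ and 2 × 10⁵ s⁻¹, but I need to decide whether both belong to a single molecule. At 150 µM, a generous protein encounter constant of roughly 10⁹ M⁻¹ s⁻¹ gives one collision every 7 µs. That is irrelevant to a 10 ns hop, though close to the slow phase. However, few collisions transfer an electron. Competing would require nearly all of them to succeed, whereas a more plausible exchange constant of 10⁶–10⁷ M⁻¹ s⁻¹ gives times of roughly 0.7–7 ms. Recombination between separate photoproducts is further limited because only a fraction of the protein is charge-separated.

Preformed dimers would escape that argument, but soluble MtrC should be predominantly monomeric, and like charges at pH 8.5 discourage association. The design also contains a check: the Soret band at 5 µM and the visible bands at 150 µM both report reduced heme, so a collisional phase would differ about thirtyfold between them. I expect them to agree.

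My other concern is what the fitted numbers mean. Reversible hopping relaxes at the sum of the forward and backward rates, so for similar heme potentials the forward constant could be about half the observed one. That leaves the order of magnitude intact. The slow recombination probably includes time spent on more distant hemes before the electron returns.

I would report about 1 × 10⁸ s⁻¹ for Heme 10 to Heme 9 transfer and an effective 2 × 10⁵ s⁻¹ for the slowest recombination, both as intramolecular rates. Hopping is about 500 times faster than that decay, so surviving electrons have time to explore the chain. If the other steps are comparable, crossing would take roughly 0.1–1 µs, far faster than respiration requires. That supports an effective wire, although end-to-end transport remains an extrapolation from one measured hop.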